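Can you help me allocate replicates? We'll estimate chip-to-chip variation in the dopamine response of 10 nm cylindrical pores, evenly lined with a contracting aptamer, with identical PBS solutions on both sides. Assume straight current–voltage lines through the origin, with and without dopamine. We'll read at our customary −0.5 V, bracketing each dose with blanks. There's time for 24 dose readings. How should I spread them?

Drift could masquerade as variation between chips, but your bracketing blanks let you correct for it.

Before replicating a one-voltage measurement, I'd ask whether competing effects might erase the response there, since repetition can't recover it. In rectifying conical pores, contraction concentrates charge and probably restricts ion movement. These largely offset each other on the high-current branch, so one reads the low-current branch instead.

That argument requires unequal branches. Your pores are ohmic in both states, so binding changes a single slope, and the fractional response at −0.5 V must equal that at +0.5 V.

Keep your customary voltage, and use eight chips with three readings each at the same dose. Express each reading relative to its blanks, then separate within-chip from between-chip variance with a one-way random-effects analysis.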